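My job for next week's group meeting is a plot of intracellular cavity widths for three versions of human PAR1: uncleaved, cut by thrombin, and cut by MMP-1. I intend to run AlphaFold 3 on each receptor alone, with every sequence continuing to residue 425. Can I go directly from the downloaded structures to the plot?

No, I have to open them first. AlphaFold 3 frequently buries this receptor's disordered C-terminal tail in the G protein site when nothing else is bound, so a wide cavity needn't be a vacant one.

I'll count buried tails in about 25 models per version. If I find any, I'll end the sequences at 390 and reuse the seeds. Clipping the downloaded structures would just reproduce my original distances. Then I'll overlay the width distributions. If even one version shifts, I'll plot all three from the shortened inputs and show the shift alongside.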